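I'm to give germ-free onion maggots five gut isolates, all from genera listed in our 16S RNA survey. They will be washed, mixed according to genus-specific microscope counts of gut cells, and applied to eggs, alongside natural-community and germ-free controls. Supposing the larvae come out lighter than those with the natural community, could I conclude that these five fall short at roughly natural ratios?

A sequencing survey sits beside a recipe here, so I should ask whether signal is standing in for cells. When some cells give more signal than others, that substitution oversupplies them. RNA reads can inflate the dominant taxon or promote another, and strains that support larvae in DNA-based ratios can be worse than no bacteria in RNA-based ones. Results vary between labs, so that needs checking in each host.

But the error requires reads to become volumes, and mine never do. Under the microscope, each cell counts once. Had a survey set the shares, I would default to DNA. As it is, I'll mix by the counts and compare survival and weight with both controls, dish by dish. Lighter larvae would mean that these isolates, at this dose and roughly natural ratios, don't fully replace the community.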